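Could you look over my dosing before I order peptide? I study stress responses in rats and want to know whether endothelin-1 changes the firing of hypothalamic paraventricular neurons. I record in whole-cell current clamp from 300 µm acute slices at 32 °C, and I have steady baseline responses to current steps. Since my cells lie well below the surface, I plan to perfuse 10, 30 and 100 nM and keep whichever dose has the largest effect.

Start at 50, 100 and 200 pM instead. Your slices contain vessels that endothelin-1 can still constrict. Nanomolar doses can destabilize recordings and abolish spikes, probably by moving tissue, so picking the largest effect may select an artifact.

Add 25, 50 or 100 µL of a 100 nM solution to 50 mL of bath. Using a fresh slice per dose, image a large nearby vessel before and during perfusion. Keep the highest dose that causes no narrowing or tissue shift and holds series resistance within 15% of baseline for 30 minutes. Expect roughly 200 pM, but that figure rests on limited mouse amygdala evidence, so let your own imaging decide.

At that dose, measure firing and threshold current with 500 ms steps from 0 to 500 pA against time-matched vehicle. Then test receptor antagonists, including each alone. Hypothalamic neurons may differ from amygdala neurons in both receptor and direction of response. If the effect is small, record more cells and keep the dose below the level that constricts vessels.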